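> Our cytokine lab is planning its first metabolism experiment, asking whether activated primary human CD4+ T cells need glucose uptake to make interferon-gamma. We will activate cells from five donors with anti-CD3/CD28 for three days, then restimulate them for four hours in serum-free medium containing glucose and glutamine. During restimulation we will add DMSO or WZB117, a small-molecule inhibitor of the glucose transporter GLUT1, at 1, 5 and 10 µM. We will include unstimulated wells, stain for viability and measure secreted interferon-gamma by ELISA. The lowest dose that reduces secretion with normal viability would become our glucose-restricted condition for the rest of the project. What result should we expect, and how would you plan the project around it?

I would ordinarily expect less interferon-gamma, since activated T cells are highly glycolytic and glycolysis supports its production. But I need to work out whether these wells would actually be short of glucose.

Ordinary medium contains about 11 mM or more, several times what half-saturates the transporters. As I understand WZB117, it competes with external glucose and acts in the micromolar range, so these doses probably give only a partial block. I also know that activated T cells express GLUT3, which has higher glucose affinity. With residual uptake, glutamine and perhaps stored glycogen, they could plausibly sustain four hours of secretion. A flat result would then say little about need.

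Could the drug be lost to protein binding? Serum-free medium lessens that worry unless it contains albumin. However, more free lipophilic compound also raises the risk of disturbing membranes, mitochondria or signaling. A cell can stop secreting and still exclude viability dye four hours later. Unstimulated wells cannot expose that, and five donors would simply reproduce it.

That makes the selection rule my real concern. Choosing whichever dose lowers interferon-gamma assumes the answer, and could build the whole project on an unrelated drug effect.

Can I restrict glucose directly instead? A million activated cells per milliliter might consume 0.1 to 0.3 mM per hour. Over four hours, 10 mM stays plentiful, 1 mM may be substantially depleted, and zero is restrictive from the outset. A wash into defined medium therefore gives me a cheap, interpretable comparison.

My best guess is little change at the low drug doses and a possible, ambiguous drop at 10 µM. I am moderately confident that true withdrawal will reduce secretion without abolishing it. I will build the project on glucose-free medium with glucose added back at 0, 1 and 10 mM, keeping glutamine constant and measuring lactate to confirm that glycolysis fell. WZB117 will not define our restricted condition.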